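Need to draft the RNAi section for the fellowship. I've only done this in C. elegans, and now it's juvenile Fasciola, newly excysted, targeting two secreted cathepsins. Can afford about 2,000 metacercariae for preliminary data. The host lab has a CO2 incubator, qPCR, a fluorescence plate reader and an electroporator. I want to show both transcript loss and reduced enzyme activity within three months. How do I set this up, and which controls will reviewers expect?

I'd soak the juveniles in long dsRNA, which works well for Fasciola cathepsins, and keep electroporation as the fallback. Build the plan around a three-week culture, because protein loss can lag well behind transcript loss.

Make 200 to 400 bp dsRNAs by T7 transcription. Soak freshly excysted juveniles at 50 to 100 ng/µl in serum-free RPMI for 4 to 24 hours, then culture at 37 °C in 5% CO2. RPMI with 50% chicken serum supports growth. Re-dose twice weekly, since you can't count on the amplification you had in C. elegans.

Budget for 1,000 to 1,400 juveniles. Five groups (untreated, irrelevant dsRNA, each target and both together), with two wells of 20 worms each across three independent excystments, use 600. Harvest one well for qPCR on day 3. Assay secretions from the other on days 7, 14 and 21, then extract its RNA.

To measure activity, wash thoroughly and collect secretions overnight in a small volume without serum, which contains protease inhibitors. Use about 20 µM Z-Phe-Arg-AMC with DTT at pH 5.5 to 6, reading at roughly 360/460 nm, and express rates per live worm.

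Reviewers will expect these controls:

- Use length-matched GFP dsRNA as the main comparator, and confirm hits with a second, non-overlapping fragment.
- Include two stable reference genes and no-RT controls, with primers outside the dsRNA region.
- Measure close paralogues, because cathepsins readily cross-silence.
- Show that E-64 abolishes activity, and use CA-074 to separate cathepsin B from L.
- Score survival, motility and size blind, so reduced secretion can't be blamed on sick worms.

Spend month one making dsRNA and piloting with about 200 worms, month two on the experiment and month three on repeats. Check first how many worms give a linear enzyme signal, and that your targets stay expressed, since juvenile cathepsins decline as flukes develop. If secreted activity is too faint, pool wells or assay lysates.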